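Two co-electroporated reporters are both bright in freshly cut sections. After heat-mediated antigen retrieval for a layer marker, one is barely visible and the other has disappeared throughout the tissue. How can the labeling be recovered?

Stain for both reporters with antibodies. Heat has almost certainly denatured the fluorescent proteins, and their own fluorescence is unlikely to return usefully, but they remain fixed in the tissue and are usually still detectable. You can generally do this on the sections you've already heated.

Soak off any coverslips in PBS, wash, and block for an hour in 5% donkey serum with 0.1 to 0.3% Triton. For a green and red pair, use chicken anti-GFP and rabbit anti-RFP at about 1:500 to 1:1,000 overnight at 4°C, then cross-adsorbed secondaries at 1:500 for two hours at room temperature. Put each reporter in its original channel so residual fluorescence doesn't confuse things, and ideally keep the layer marker in far-red.

Check the antibodies before starting:

- Each primary needs a different host. If your layer marker is rabbit, use a rat or goat antibody for the red reporter.
- Anti-GFP also recognizes YFP and CFP, and anti-RFP usually recognizes both mCherry and tdTomato, so reporters from the same family can't be separated this way without distinct tags.
- Antibodies validated on paraffin sections are the safest choice, since they usually tolerate heated antigen.

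Try one heated section alongside an unheated neighbor, confirming that the neighbor contains the electroporated patch. If the heated one stays blank, try another polyclonal antibody.

If that fails, there are good options for your remaining sections:

- Test the layer marker without retrieval, since many work after only a few hours of postfixation.
- Try gentler retrieval, such as pH 6 citrate at 70°C for 20 to 30 minutes, checking that both the marker and reporters are visible.
- Image the reporters before heating, then stain and align the two images using DAPI and blood vessels. This is also the best route when antibodies can't distinguish your pair.

For future batches, simply add the reporter antibodies to the same incubation as the layer marker.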